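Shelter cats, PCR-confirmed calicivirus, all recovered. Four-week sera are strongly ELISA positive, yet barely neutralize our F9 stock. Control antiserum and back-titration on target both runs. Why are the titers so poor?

Most likely the shelter virus is antigenically distant from F9. Calicivirus neutralization depends largely on variable capsid regions, whereas ELISA also detects conserved epitopes, so recovered cats can be strongly ELISA positive and barely neutralize another strain. Your controls argue against a technical fault.

The quickest check is to test the same sera against the outbreak virus and F9 side by side.

- Isolate virus on CRFK cells from stored oropharyngeal swabs, provided they weren't in inactivating medium. Otherwise, reswab several cats now, since many shed for a month or longer.
- Make a low-passage stock, confirm it by PCR and exclude herpesvirus. If the cats had live vaccine, sequence the capsid hypervariable region to confirm you have a field strain.
- Incubate twofold dilutions of heat-inactivated serum with 100 TCID50 for an hour at 37 °C, add cells and read at three to four days.

Good titers against the isolate with poor F9 titers confirm the mismatch, and you should then use the isolate for this outbreak. If both are low, consider a second circulating strain or a slow neutralizing response. Try isolates from other cats and rebleed at six to eight weeks.

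Should isolation fail, sequence from the PCR extracts and ask a reference laboratory to test the sera against a panel of field strains.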